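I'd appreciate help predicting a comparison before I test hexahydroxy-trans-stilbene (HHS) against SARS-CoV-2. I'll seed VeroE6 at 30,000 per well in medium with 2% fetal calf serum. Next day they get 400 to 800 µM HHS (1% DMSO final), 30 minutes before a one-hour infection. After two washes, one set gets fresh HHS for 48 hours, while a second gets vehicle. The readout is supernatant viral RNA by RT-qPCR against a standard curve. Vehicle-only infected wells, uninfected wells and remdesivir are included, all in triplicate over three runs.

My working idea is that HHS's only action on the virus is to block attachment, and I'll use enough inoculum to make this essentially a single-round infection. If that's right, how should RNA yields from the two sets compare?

What stands out is 400 to 800 µM HHS left on cells for 48 hours. That is a very high exposure for a polyhydroxylated stilbene. Such compounds readily oxidise in culture medium, generating hydrogen peroxide and quinones, and 2% serum offers little protection. Related stilbenes commonly impair cells at tens to a few hundred micromolar, so substantial toxicity is likely. The two sets do not share this burden equally, since one sees HHS for only 90 minutes and the other for two more days.

In healthy cells, your hypothesis would predict equal reductions in both sets, because attachment is over by the washes and there is no second round to block. In practice, I would expect the continuously treated set to yield less RNA, possibly much less, because damaged cells make less virus. The gap could be hidden if the initial block already puts both sets near the detection limit.

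A lower yield would therefore neither refute your idea nor establish a post-entry antiviral action. Your vehicle and remdesivir controls cannot reveal HHS toxicity, and neither can viral RNA readings from uninfected wells.

First run both exposure schedules on uninfected cells in the same medium. Use cell counts or an ATP assay after washing, since polyphenols can reduce tetrazolium dyes directly. Then make the comparison at concentrations that leave cells healthy for 48 hours, where a pure attachment blocker should give matching yields.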